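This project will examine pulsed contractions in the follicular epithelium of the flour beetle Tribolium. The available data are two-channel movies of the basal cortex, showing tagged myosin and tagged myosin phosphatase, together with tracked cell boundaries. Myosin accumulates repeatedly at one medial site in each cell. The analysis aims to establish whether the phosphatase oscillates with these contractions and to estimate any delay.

We will measure both a small square and the whole cell, because phosphatase moving within the cortex produces gains and losses that cancel in broad masks. The square will lie inside the half-maximum contour of the time-averaged myosin patch, fixed relative to the cell. At both scales, bleach-corrected traces will yield periods by autocorrelation and delays by cross-correlation. Local oscillation with a steady total will suggest redistribution. Beetle phosphatase may not redistribute as the fly protein does, so we will examine both scales before calling it non-oscillatory.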